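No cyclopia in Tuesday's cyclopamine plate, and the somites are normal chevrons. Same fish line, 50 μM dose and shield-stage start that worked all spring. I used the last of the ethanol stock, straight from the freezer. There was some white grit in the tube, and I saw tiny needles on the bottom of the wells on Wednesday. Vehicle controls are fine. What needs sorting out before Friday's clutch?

Your cyclopamine almost certainly came out of solution. The grit suggests the stock had crystallized, and the needles are drug the embryos never absorbed.

Make a fresh 10 mM stock in absolute ethanol, warming to 37°C and vortexing until clear. Freeze small, tightly capped aliquots, since evaporation encourages crystals, and warm and inspect each before use. Add it to 28°C medium while mixing vigorously. At 50 μM, your matching vehicle control is 0.5% ethanol.

Try a dilution before Friday and check for needles under the scope after a few hours. If they return, try 1% ethanol or complex the drug with hydroxypropyl-β-cyclodextrin.

On Saturday, look for U-shaped somites, a more dependable readout than cyclopia with a shield start. If clear wells still give chevrons, replace the powder.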